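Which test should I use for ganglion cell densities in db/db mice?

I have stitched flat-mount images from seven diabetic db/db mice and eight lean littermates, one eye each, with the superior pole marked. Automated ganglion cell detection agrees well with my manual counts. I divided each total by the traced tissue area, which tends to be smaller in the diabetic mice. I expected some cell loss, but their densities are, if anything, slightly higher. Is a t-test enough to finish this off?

A t-test is fine, but first make sure you are measuring the same part of the retina in every mouse. Look at the margins of the smaller mounts. Small eyes or shrinkage could explain their size, but torn or cut edges short of the ora serrata mean that periphery is missing.

That matters because peripheral retina has relatively few ganglion cells. Remove it and the average of the remainder rises. As a matter of arithmetic, losing a fifth of the area at half the mean density leaves 90% of the cells in 80% of the area, so density rises by about an eighth. Accurate detection cannot prevent this, and totals are biased too, in the opposite direction.

Measure within the region that all fifteen mounts share:

1. Using the same scale throughout, mark each optic disc and make a tissue mask that omits the relief cuts.
2. Convert the pixels to radius from the disc and angle from your superior mark.
3. Close the cuts, or their different positions will eat into the overlap. Split the image into narrow rings, put each ring's pixels in angular order, delete the blanks inside cuts, and write the ring out as a centered row. Counts travel with their pixels. Folds and holes keep their places as missing values.
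4. Stack all fifteen transformed masks at the disc and take their intersection.
5. Divide each mouse's count in that intersection by its area, and run your test on those numbers.

The union of the masks approximates an intact retina, so subtract each mount's area from the union's area to see whether the diabetic group lost more. Report both versions of density. If the diabetic excess shrinks in the shared region, unequal coverage probably contributed. Also subtract the average lean density map from each animal's map to look for consistent patches of loss.

There is little evidence on how large this bias typically is, so rely on these checks. The result will tell you nothing about cells outside the shared region.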